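Molecules tested without their usual neighbours can lose the support that makes them interact.

A mutant of the cancer protein EWS/FLI barely activates a reporter gene through an isolated DNA repeat, yet works on the full promoter containing it. Nearby factors possibly compensate for its weakness.

An uncleavable form of the protease matriptase seems dead when its partner prostasin is supplied in solution. It signals well with anchored prostasin, probably because the two need to share a membrane.

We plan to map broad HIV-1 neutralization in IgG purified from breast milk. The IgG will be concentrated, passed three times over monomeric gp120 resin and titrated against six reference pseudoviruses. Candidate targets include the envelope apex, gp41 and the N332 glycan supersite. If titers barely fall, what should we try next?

Here too a part replaces the whole, so real recognition could go unseen.

| Binder | Reduced test | Fuller setting |
|---|---|---|
| EWS/FLI mutant | Lone repeat | Promoter |
| Matriptase mutant | Soluble partner | Anchored partner |
| Milk IgG | gp120 | Envelope trimer |

Turning only to the apex and gp41 could overlook the true target. The match is one of pattern, since differing glycans might matter as much as missing subunits.

In plasma, N332-dependent activity can survive gp120 adsorption. Reports conflict, and for milk this is only a suspicion, so check it. Keep N332 on the list, and titrate unadsorbed IgG against ready-made single and double glycan knockouts and their parents. Losses in four or more backgrounds support N332 dependence, however little the resin removes.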